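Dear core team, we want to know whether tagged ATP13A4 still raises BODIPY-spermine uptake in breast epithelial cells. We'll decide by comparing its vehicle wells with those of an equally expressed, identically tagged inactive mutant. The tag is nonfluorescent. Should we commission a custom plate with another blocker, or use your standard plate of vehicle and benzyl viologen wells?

Reply: Spillover from the tag is no concern, since it doesn't fluoresce. I did pause over using one inhibitor for every cell line, because a drug that acts indirectly can work in one background and miss in the next. Benzyl viologen, possibly for this reason, reduces native uptake in a breast cancer line but spares ATP13A4-driven uptake in epithelial overexpressers. Reducing that takes a competing substrate, 10 µM MGBG given 30 minutes ahead.

Your treated wells may well stay bright, but they never enter your comparison, so they cannot change its answer. Take the standard plate, and subtract mutant vehicle fluorescence from wild-type vehicle fluorescence. A clear excess means that the tagged pump works.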